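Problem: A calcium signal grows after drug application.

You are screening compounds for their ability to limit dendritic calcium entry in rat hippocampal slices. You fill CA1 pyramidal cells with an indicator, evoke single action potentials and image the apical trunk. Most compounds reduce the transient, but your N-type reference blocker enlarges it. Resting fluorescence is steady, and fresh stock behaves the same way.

Such increases can arise when N-type channels activate BK potassium channels. Blocking them widens the spike, admitting extra calcium through other channels. Decreases can mislead too, since ML218 plus NNC 55-0396 can shrink the spike and exaggerate T-type influx.

These effects occur in mouse layer-5 proximal dendrites, but findings vary between laboratories, so test your preparation. For every compound, image voltage at the calcium site and compare spike height and width. Then repeat N-type block after applying 1 μM iberiotoxin to block BK, calculating 1 − (both drugs)/(iberiotoxin alone). An increase that becomes a decrease supports BK coupling.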